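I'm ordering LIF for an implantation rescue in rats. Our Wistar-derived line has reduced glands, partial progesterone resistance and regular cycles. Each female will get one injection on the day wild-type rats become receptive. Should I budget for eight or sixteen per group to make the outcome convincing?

Either number inherits a schedule from unimpaired animals, and replication cannot separate delay from incapacity. Fly cells seem immune to a division-arresting drug given on the human-cell schedule, yet arrest when allowed more lead time, probably because uptake is slow.

Your rats may similarly need longer to prime, leaving you with a precise but misleading negative. That is only a suspicion in rats, but comparable mutant mice can fail with LIF on the usual day 4 and attach after dosing on day 5.

Before ordering, measure progesterone targets such as Ihh on the normal receptive day and the next two. Inject when mutants best match receptive controls, and size the groups from a pilot at that time, including vehicle. If decidualization stays poor, test longer priming by inducing diapause with ovariectomy and daily progesterone.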